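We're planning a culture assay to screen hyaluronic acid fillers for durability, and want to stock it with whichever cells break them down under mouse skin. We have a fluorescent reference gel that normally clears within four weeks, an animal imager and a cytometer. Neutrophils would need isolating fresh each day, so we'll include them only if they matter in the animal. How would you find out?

You'll be making a keep-or-discard decision about an entire cell type, so much depends on whether your method reaches every member. When active cells remain in the group you call negative, the two groups look deceptively alike. Cardiac researchers face this when sorting fibroblasts soon after infarction: a fluorescent activation reporter probably trails the protein it represents, leaving many activated cells in the dark fraction.

The obvious method for you, a depleting antibody, also gives an impure negative. Blood looks almost empty of neutrophils while some continue to reach the gel, probably enough to oxidise it. You could end up building an assay without its most relevant cell.

Don't let unchanged clearance after depletion exclude them, because these same gels persist when the phagocyte oxidative burst is disabled. Follow your reference gel in gp91phox-deficient mice and matched controls. Then ablate by irradiation, transplant stem cells, and count neutrophils in explants both while the gel is stable and when it starts to go, at around three weeks. Oxidised alginate, which hydrolyses, should be unaffected by irradiation. Neither test excludes macrophages, but if the mutation blocks breakdown and neutrophil return accompanies its restart, put neutrophils in your assay.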